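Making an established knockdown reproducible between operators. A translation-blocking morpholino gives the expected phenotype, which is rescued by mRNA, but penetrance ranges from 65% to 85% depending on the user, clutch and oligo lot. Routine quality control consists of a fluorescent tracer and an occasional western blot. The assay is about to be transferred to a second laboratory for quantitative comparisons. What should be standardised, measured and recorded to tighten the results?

Standardise the delivered dose first, since it is the likeliest operator effect, and compare treatments within clutches. Some spread is expected: with 50 embryos per group and true penetrance of 75%, sampling alone gives roughly 63% to 87%.

- Share one oligo lot, stored tightly sealed at room temperature. Heat at 65°C for ten minutes and check concentration at 265 nm in 0.1 M HCl. Test new lots alongside the old.
- Calibrate each needle in oil before and after injecting. A 124 µm drop is 1 nl, and a 10% diameter error changes the dose by about 30%.
- Run a four-dose curve and choose the lowest non-toxic dose on the plateau, where volume errors matter least.
- Fix injection site and stage, medium, density, temperature and scoring stage.
- Quantify tracer against a fluorescent standard, with preset exclusion limits.
- Score blind against shared reference images, adding a continuous measurement where possible.
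- Include uninjected and control-oligo siblings every time. Repeat quantitative westerns and rescue for each lot and site.
- Record operator, parents, lot, volume, survival, exclusions and raw counts.

Before transfer, have operators inject the same three or more clutches and cross-score the images, which separates injection, clutch and scoring effects. Use those data to set acceptance limits for the second laboratory, treating clutch as the replicate. If a site difference persists, compare effects relative to a reference knockdown included in every run.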